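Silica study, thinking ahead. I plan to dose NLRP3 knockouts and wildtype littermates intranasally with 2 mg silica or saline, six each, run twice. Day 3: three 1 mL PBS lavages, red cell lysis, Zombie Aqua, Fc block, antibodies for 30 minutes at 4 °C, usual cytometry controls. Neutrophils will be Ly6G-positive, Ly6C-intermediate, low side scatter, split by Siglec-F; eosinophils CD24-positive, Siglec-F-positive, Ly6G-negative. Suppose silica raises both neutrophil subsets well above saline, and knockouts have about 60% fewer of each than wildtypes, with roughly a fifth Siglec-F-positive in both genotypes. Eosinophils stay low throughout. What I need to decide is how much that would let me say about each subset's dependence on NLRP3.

The gating assigns lineage first and uses Siglec-F afterwards. Neutrophils are selected as Ly6G-positive, Ly6C-intermediate and low in side scatter, and only then split. Eosinophils also carry Siglec-F, so could they account for my Siglec-F-positive subset? They would have to appear Ly6G-positive, fall below their usual high side scatter, and be numerous enough to supply a fifth of a large neutrophil influx. They are Ly6G-negative, are counted in their own gate, and stay low throughout. With Fc block, dead cell exclusion and the usual controls, a few stray events will not change the result. I can treat these cells as neutrophils.

For every 100 neutrophils in a silica-treated wildtype, about 80 are Siglec-F-negative and 20 are positive. A knockout has about 40, split 32 and 8. Both subsets therefore depend substantially on NLRP3 for their accumulation in the airways at day 3, and to a similar degree. The dependence is partial, since about 40% of each remains. To the extent that this exceeds the knockout saline level, it reflects NLRP3-independent recruitment.

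The unchanged Siglec-F-positive share gives no sign that this subset has an additional need for NLRP3. The simplest reading is that NLRP3 boosts the overall neutrophil response, while the cells that do arrive can still take on the Siglec-F-positive phenotype without it.

I will report absolute counts per mouse for both subsets, alongside the Siglec-F-positive percentage and its confidence interval, which will show how large a selective effect could have been missed. I will test the genotype-by-silica interaction on the counts, with the two runs as blocks. If the numbers come out as supposed, I can write that NLRP3 loss reduces both Siglec-F-positive and Siglec-F-negative airway neutrophils by about 60% three days after silica, without detectably changing their proportions.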